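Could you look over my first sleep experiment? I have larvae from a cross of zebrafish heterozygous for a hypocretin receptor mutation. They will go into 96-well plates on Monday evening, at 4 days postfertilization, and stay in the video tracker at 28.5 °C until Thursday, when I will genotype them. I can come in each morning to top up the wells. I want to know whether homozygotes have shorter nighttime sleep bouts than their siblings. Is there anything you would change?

Larvae this age tolerate three days in sealed wells, despite the apparent oxygen risk, whereas open wells grow saltier between top-ups and are then suddenly diluted. Those swings may explain the weaker behavior reported in open plates, though this is untested.

On Monday, fill to the rims with embryo medium, dry them, and press optical qPCR film around every well. Skip the morning top-ups and keep it closed until Thursday. Bubbles can disrupt tracking, so load extra fish and exclude wells with bubbles at either the start or the finish. Confirm that wild types retain strong daytime activity throughout.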